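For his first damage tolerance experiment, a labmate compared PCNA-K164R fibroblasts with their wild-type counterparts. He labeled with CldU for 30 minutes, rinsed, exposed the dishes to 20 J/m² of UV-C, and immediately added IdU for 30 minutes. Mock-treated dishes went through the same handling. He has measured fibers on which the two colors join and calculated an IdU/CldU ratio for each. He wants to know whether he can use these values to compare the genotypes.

A track can reflect only the damage that exists while it is being made. With agents needing activation, such as illudin S, the effect develops over hours, and IdU should follow washout by about three hours even though the tracks separate.

He used ultraviolet light, whose photoproducts form during irradiation. The lesions were already there when IdU arrived, so consecutive pulses were correct and no gap is needed. He should go ahead and compare his per-fiber ratios between genotypes, using each line's mock-treated dishes as its reference.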